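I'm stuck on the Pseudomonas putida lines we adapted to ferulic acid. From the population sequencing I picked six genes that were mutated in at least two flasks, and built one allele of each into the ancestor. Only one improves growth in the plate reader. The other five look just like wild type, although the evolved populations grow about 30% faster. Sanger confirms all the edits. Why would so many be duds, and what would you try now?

My best bet is that the plate reader is missing real benefits. Genes hit in independent flasks are usually under selection, but a 30% gain may be several steps of 3 to 5%, which growth curves struggle to resolve. The advantage may also lie in lag or ferulate tolerance, or depend on flask aeration.

I'd first compete each mutant against a marked ancestor under the exact evolution conditions. Start at 1:1, use about six replicates over three to five transfers, and include an unedited control for marker cost. Also run the evolved populations in your plate assay, if you haven't. If their advantage shrinks there, the assay is at fault.

The next possibility is epistasis, with some alleles helping only after an earlier mutation. Check their order of appearance if you have time points, then add them to your one successful mutant, or revert them in an evolved clone. Reversion is the more direct test.

You may also have picked weak alleles or missed the main drivers. Favour alleles that reached high frequency, and look for amplifications, deletions and insertion sequences, especially around fcs, ech and vdh. Any identical mutation shared between flasks could have come from the starting culture.

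If the competitions are flat, sequence two or three fast clones per flask and rebuild one clone's mutations cumulatively until you recover its growth.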